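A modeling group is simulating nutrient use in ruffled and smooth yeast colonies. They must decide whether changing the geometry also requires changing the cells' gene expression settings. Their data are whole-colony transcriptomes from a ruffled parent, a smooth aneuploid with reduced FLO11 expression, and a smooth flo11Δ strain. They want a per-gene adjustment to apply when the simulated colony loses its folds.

Approximate each dosage-corrected log2 change from the parent as a sum. Let M represent morphology, F the Flo11-loss response, and G other genotype effects.

The aneuploid gives roughly M + F + G, and flo11Δ gives M + F. Their overlap therefore includes F, which can dwarf M and extends to FLO11's own regulators.

A smooth mutant retaining FLO11 gives M plus its side effects. So profile cis3Δ, confirm smoothness and largely preserved FLO11 expression because backgrounds may differ, and take adjustments from the quietest equally smooth mutant. Most may be near zero.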